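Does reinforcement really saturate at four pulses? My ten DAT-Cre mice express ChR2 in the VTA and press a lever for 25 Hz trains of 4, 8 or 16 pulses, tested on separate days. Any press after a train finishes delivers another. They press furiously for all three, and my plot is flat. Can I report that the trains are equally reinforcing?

**Best answer:** That conclusion could mistake maximum pressing speed for equal reinforcement. Retest with presses unrewarded for 1 s after each train ends. Weak trains tend to lose their hold across that gap, while strong ones sustain pressing.

Results vary between labs, so pilot the wait, going longer if all rates stay high and shorter if all collapse. Mice may flag at 3 s, though rats can tolerate 20 s. Also try 5–10 presses per reward. Ratios can extinguish responding, but moderate ones can separate frequencies in rats, so check whether they separate your durations.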